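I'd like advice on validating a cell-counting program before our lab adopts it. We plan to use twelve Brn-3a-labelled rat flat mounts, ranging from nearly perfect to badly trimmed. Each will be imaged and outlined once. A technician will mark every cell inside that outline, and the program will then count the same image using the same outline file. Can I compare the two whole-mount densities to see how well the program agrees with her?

Yes, whole-mount density suits this comparison. Trimming causes trouble when the densities being compared come from different extents of retina. The rat periphery has few ganglion cells, so a mount with less of it has a higher average, and such comparisons call for a common region aligned on the optic disc.

Your technician and your program will work inside one outline on one image. Whatever tissue is missing is missing for both, and both counts are divided by an identical area. Any disagreement within a pair therefore comes from the counting.

Keep the technician unaware of the program's output. For each retina, divide both counts by the outlined area, subtract the manual density from the automated one, and plot that difference against the mean of the pair. Report the average difference as the bias, along with limits of agreement at 1.96 standard deviations of the differences on either side. Decide beforehand how much disagreement you can accept, use all twelve mounts as outlined, and adopt the program if it meets that standard.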